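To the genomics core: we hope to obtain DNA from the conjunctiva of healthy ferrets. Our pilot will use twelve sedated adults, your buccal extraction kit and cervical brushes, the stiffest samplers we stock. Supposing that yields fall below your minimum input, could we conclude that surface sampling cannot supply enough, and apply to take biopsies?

Thank you for asking first. Your argument treats the most forceful method as the upper limit for all the others. That holds only if loosening the material is what limits recovery. When access is cramped and material scarce, the limit may lie in making contact, holding on to it or getting it back off the device.

A cervical brush is large beside a ferret's eye, so a poor yield could reflect the sampler, and you might move to biopsies needlessly. In healthy cats, the softer option is much the better one: a small flocked swab supplies five to six times the host DNA of a cervical brush, probably owing to its fit and fibres. We suspect something similar in ferrets, but cannot assume it.

Please add a miniature flocked swab to the pilot. Allocate one eye to each device at random, leave out inflamed or infected animals, and let us process both alike. We will quantify a single-copy gene in duplicate and compare within animals. A tenfold dilution should add about 3.3 cycles if inhibition is absent. Twelve ferrets may resolve only a large difference, but will indicate whether swabs reach our minimum. Hold the biopsy application until you have those figures.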